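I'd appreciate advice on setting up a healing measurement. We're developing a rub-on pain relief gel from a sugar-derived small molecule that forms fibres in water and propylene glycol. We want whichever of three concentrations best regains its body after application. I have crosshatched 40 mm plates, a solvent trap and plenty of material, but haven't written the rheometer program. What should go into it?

People generally warn first about wet gels slipping, which your crosshatched plates are designed to prevent. I would spend more thought on how you decide that the sample has been broken, because any healing percentage depends on that decision. The onset of flow is a weak criterion. At that point a fibre network has probably lost some connections while keeping most of its fibres, and repair is easy. Much greater deformation may leave little that can be reused.

Rubbing onto skin belongs at the violent end of that range. Stopping the program just beyond yield could make all three concentrations look resilient even if they remain watery after use. The warning comes from a small number of gels in silicone oil, so yours needs checking before you assume either outcome.

Build the program to reach about 700%. Fibrillar gels can come back almost entirely from 100%, despite G″ having exceeded G′, and still be lastingly weakened by larger strains. First sweep from 0.01% to 1000% at 1 Hz to find a shared linear probe strain, usually 0.01–0.1%. On a new sample, record the baseline and apply 100%, 200% and so on to 700%, each for 3 minutes with 30 minutes of recovery. Always divide by that first baseline, since dividing by the previous step hides mounting losses. Finally, compare fresh samples at 100% and 700% with identical timings, and favour the concentration that does best at 700%.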